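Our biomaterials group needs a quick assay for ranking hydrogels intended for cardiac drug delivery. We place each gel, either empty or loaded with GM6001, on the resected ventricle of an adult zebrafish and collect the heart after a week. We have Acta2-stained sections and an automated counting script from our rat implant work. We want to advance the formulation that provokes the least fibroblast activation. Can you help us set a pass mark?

What stands out is that your readout has moved from rats to resected zebrafish hearts. Fibroblasts there activate without detectable acta2 induction, so a gel that provokes them could pass. GM6001 also increases interstitial Acta2+ cells that lack a col1a2 fibroblast reporter, so a gel could fail simply because it delivers the drug well.

Base your ranking on fibroblast abundance and on postnb and fn1a/b levels within fibroblasts. Identify them with a col1a2 or tcf21 reporter, using fli1a to rule out endocardium. Set the pass mark against resected hearts without gel, sampled at three and seven days, and include uninjured controls.

The evidence is limited and does not cover implanted gels, so test the overlap for each formulation. Co-stain Acta2 and nuclei, score some 650 cells per heart away from vessels, and divide double-positive cells by all Acta2+ cells. Confirm a near-zero share with another fibroblast marker. Meanwhile, have the script report "interstitial Acta2+ cells of undetermined identity", and keep "myofibroblast-like" out of your summaries.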